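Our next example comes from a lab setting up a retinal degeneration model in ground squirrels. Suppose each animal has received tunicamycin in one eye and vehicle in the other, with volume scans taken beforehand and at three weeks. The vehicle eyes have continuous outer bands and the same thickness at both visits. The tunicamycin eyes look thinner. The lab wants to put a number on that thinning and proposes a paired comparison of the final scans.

Paired data like these arise because researchers let each animal supply its own control. Two eyes share an age, a genome, and a season, so comparing them removes a good deal of noise. The price is an assumption that the treatment affects only one side.

When should you doubt that? Think of sodium nitroprusside. At damaging doses in these squirrels, it can injure the vehicle eye too, and the gap between the eyes then understates the harm. In that setting, you would measure each eye against its baseline and use separate animals given only vehicle.

Now look at what we have. The agent is tunicamycin, and the vehicle eyes are unchanged from their starting scans. Evidence that this agent stays local is modest, but those scans answer the question for these animals. The reference is intact.

So we go ahead with the lab's proposal. For each squirrel, take one minus treated thickness divided by vehicle thickness, using matched locations. Average those values across animals, attach a confidence interval, and report that as the thinning.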